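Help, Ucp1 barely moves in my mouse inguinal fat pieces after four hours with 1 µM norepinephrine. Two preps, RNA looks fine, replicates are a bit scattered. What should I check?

I'd first suspect that the norepinephrine is oxidizing, since it decays quickly in warm medium. Your dose and timing are reasonable. Check these in order:

1. Make norepinephrine fresh, protect it from light, and include about 100 µM ascorbate in both treated and vehicle wells.
2. Reduce sampling noise. Ucp1 is very patchy in inguinal fat, so remove the lymph node, mince the same region into 1 to 2 mm pieces, and distribute several randomly into each well, pairing treatments within each mouse.
3. Rest the washed pieces for a couple of hours, then treat in fresh medium with 1 to 2% fatty acid-free BSA and gentle shaking. This limits dissection effects and fatty acid buildup.
4. Look at the mice and raw Cts. Older, obese or warm-housed mice have few responsive beige cells, while cold exposure raises the baseline. Cts in the mid-thirties would also explain scatter.

The quickest test is one prep with vehicle, fresh norepinephrine and 10 µM forskolin, measuring medium glycerol and Nr4a1 at one to two hours and Ucp1 at four to six. If only forskolin works, suspect the drug or receptors, and try 1 µM CL316,243. If glycerol and Nr4a1 rise without Ucp1, signaling is intact, so try younger, lean mice. If nothing responds, suspect tissue health. Differentiated inguinal stromal vascular cells are a more consistent fallback.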